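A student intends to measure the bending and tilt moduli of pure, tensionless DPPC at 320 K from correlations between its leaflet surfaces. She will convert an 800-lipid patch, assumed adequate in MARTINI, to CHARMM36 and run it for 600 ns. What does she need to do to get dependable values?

Start with the surfaces h₊ and h₋. They undulate together at long wavelengths, but their cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩ fades near a decoupling wavevector qd:

L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴].

Fitting the bending modulus κ, tilt modulus κθ and qd takes at least four distinct nonzero magnitudes below 0.9qd.

Periodicity allows only q = (2π/L)√(i² + j²), with integer i and j. At 0.63 nm² per lipid, her box side L is 15.9 nm, giving 0.40, 0.56, 0.79 and 0.89 nm⁻¹. All four qualify with MARTINI's qd of roughly 1.1 nm⁻¹. Only two qualify with CHARMM36's 0.8, however long she runs. Since lipid count grows as L², preserving the modes requires a count proportional to 1/qd², nearly double.

Would 1,800 lipids be enough? That is a reasonable first guess, as it restores four magnitudes. She should fit a CHARMM36 pilot and count. If it confirms the shortage, she should try 1,800, accepting the moduli once errors shrink and refits across time blocks and cutoffs agree.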